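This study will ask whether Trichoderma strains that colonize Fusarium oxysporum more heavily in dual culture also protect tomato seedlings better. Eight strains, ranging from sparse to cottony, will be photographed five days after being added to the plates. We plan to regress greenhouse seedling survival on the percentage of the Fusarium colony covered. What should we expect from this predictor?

Coverage may give unequal colonizers the same score and distort the regression, because photographs miss thickness and growth entering along the agar. Limited evidence shows such a mismatch for fluG-overexpressing T. guizhouense, making it a risk for our panel. After photography, we will harvest each whole Fusarium colony with the overlying Trichoderma, extract DNA, and count Trichoderma copies by validated absolute qPCR with specific primers. Copies include spores and dead cells, so they will not be read as living hyphae. We will analyze survival against each measure before concluding whether colonization predicts protection.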